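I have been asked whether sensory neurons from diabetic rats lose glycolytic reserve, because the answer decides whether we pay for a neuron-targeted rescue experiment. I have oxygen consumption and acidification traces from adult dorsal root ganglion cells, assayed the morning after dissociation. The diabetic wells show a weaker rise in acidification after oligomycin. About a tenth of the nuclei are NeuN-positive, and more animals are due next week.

The decision depends on which cells make the acid. By head count I would blame glia and start purifying, at the risk of losing large neurons. But non-neuronal cells can add very little to either readout in these cultures, probably because the neurons are so much bigger. Support for that is limited, so I will measure it in both groups.

Next week I will seed extra wells on bare plastic and rinse them repeatedly soon afterward. Most neurons will come off while the other cells hold on. The following day, rinsed and intact wells will get identical injections, then NeuN and DAPI staining to confirm that plenty of non-neuronal cells stayed.

Their share is (rinsed rate / intact rate) × (non-neuronal count in intact wells / non-neuronal count in rinsed wells), using background-corrected rates. I need it for each readout, before and after oligomycin.

If that share is too small to explain the deficit, and neuronal proportions match between groups, I can back the rescue experiment using mixed cultures. Otherwise, I will ask for enriched neurons before we commit.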